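A slight dip marks transcript ends when nucleosome occupancy, a measure of DNA packaging, is averaged over yeast's catalogued unstable transcripts. Most entries show no clear dip. It comes largely from a minority, which may really be stable transcripts.

Similarly, people hesitate when a rehearsed sequence of targets changes, but soon begin to adapt. Their average reaction time over many repetitions probably makes a sharp, brief disruption look like a modest, lasting one.

Averaging spreads one part's behaviour thinly over the whole.

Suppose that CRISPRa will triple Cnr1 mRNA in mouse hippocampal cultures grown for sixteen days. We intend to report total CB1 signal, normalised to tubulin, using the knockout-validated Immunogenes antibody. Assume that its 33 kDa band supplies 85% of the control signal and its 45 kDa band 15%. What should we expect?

A total weights each constituent by its abundance, so changes in scarce ones barely register. The upper band corresponds to the minority transcripts or earliest responses, and the lower band to the rest. If only the upper quadruples, the total reaches 0.85 + 0.60 = 1.45 times control, suggesting feeble activation.

Such selectivity can occur: a two- to fivefold rise at 45 kDa with essentially none at 33 kDa, which knockout validation cannot predict. It isn't seen everywhere, so examine your own blots for it. Specify the upper band as the main outcome, confirm linearity by serial dilution, and give each band its own fold change.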